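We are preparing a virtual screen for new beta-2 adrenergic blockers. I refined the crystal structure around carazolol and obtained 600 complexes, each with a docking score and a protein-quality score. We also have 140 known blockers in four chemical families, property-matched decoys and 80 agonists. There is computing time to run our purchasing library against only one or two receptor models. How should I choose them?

Choose by benchmarking a varied set of pockets. Above all, do not filter on carazolol RMSD or require the aspartate salt bridge. Screening uses the empty pocket, and one shaped by a flipped pose, or a pose missing that bridge, may recognize other blockers best. A near-native model can lose to the unrefined crystal.

1. Normalize both scores so that they point the same way, add them with equal weights, and keep about 25 complexes. The leader often will not screen best.

2. Build an interaction fingerprint for each and for the crystal. Give every pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

3. Cluster hierarchically on Jaccard distance, 1 − (shared interactions / interactions in either complex). Cut at 0.6, then adjust from the dendrogram to get a handful of clusters.

4. Take every cluster's best scorer, including singletons and flipped poses. Test all members of small clusters if you can afford it.

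5. Set aside some blockers from each family. Dock the rest, the decoys and the agonists into each representative and the crystal, keeping the best of three runs.

6. Evaluate blockers against decoys, then separately against agonists. Find the area A under true-positive rate versus the square root of false-positive rate, and report 100 × (A − 1/3)/(2/3). Zero means random.

7. At 1%, 5% and 10% of the ranked library, divide the fraction of each family recovered by the fraction selected. Refinement favors carazolol's relatives, so check whether one family explains any gain.

Pick the models that cover the chemistry you want, keeping the crystal if it wins. Support for this approach is retrospective and limited to a few class A GPCRs and one docking program, so confirm your choice on the reserved blockers. An unusual pose may screen poorly, and winning does not make it physically correct.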